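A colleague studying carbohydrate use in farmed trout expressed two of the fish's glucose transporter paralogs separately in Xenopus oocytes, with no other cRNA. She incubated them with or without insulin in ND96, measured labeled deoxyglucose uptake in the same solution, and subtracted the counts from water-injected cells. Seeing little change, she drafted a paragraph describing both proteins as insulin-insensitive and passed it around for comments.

Insulin responses mediated by a frog oocyte's own receptor depend on external potassium, and even the 2 mM in ND96 can leave a substantial response nearly invisible. Her conclusion is therefore premature, and more replicates in that solution would not settle it.

She should repeat the experiment with a second arm in which NaCl replaces all the KCl, from the start of insulin pretreatment to the end of uptake. Raising potassium is no substitute. Both arms need hormone-free and water-injected groups, and an uptake period that remains linear after stimulation. A phospho-Akt blot and a known responder, such as GLUT9a assayed with urate, would show whether signaling worked.

For each paralog, she should present the uptake added by insulin next to the fold increase. Potassium withdrawal can change resting transport unevenly, so ratios alone could suggest a misleading winner.

Evidence for this approach comes largely from urate transport, and these sugar carriers may still prove unresponsive. The paired buffers will test that. A positive result would show that they can be regulated, leaving the magnitude in trout unknown.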